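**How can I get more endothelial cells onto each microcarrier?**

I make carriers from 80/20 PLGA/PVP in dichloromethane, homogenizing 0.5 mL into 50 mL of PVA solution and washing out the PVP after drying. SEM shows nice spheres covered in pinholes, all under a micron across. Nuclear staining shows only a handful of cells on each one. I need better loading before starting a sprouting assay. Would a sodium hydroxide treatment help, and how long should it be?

**Best answer**

Most people would reach for the etch first, but particles like yours tend to keep mainly submicron pores afterward. Larger pores can help carry more cells, and getting them starts with your oil-to-water ratio, currently 1% v/v.

At 80/20, pore size peaks narrowly. Expect submicron pores at 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%. Water saturates with dichloromethane at roughly 1–1.5%, so staying below saturation leaves you short. **For your 50 mL bath, use 1.0 mL of oil.**

1. Dissolve the polymers in dichloromethane at 200 g/L combined, preferably using 85:15 PLGA (0.6 dL/g) and PVP of about 3.5 kDa.
2. Keeping the 80/20 blend, inject 0.75, 1.0, 1.25 and 1.5 mL into separate 50 mL baths of 0.5% w/v PVA. This brackets the expected peak.
3. Homogenize each for one minute at 10,000–13,000 rpm.
4. Evaporate overnight at room temperature, freeze-dry, wash out the PVP, and sieve between 40 and 100 µm.
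5. Measure pores on several particles per batch by SEM, and confirm PVP removal by FTIR.
6. If 2% works, hold it there and add more PVP. A 70/30 blend should give pores of several microns, and 40/60 about ten or more.
7. If you still want wider openings, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold in water. Five minutes can destroy the cores.
8. Seed the new carriers alongside your old ones and count cells per particle before choosing a batch for sprouting.

Don't skip the four baths, because the evidence for this window is thin. Repeat them whenever you change polymer grade, concentration, mixing or evaporation, and don't assume these numbers apply to another solvent, another porogen or a double emulsion.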